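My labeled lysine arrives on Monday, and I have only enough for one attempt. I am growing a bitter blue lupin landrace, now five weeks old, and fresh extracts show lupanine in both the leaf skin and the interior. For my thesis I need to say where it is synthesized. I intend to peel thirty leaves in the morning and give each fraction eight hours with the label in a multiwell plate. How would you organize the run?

Move the peeling to the end. Eight hours in a well can empty lupin epidermis of alkaloids and make it seem unproductive.

Let intact leaves drink 5 mM label through their cut petioles. At 0, 6, 10, 18 and 24 hours, peel at least three and snap-freeze the parts separately. Because lupanine travels, follow which part gains labeled product first, both per milligram and as a share of its total lupanine. Quantify labeled lysine too, in case supply explains the lead. Then verify the location by mass spectrometry imaging of early samples.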